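# Skip Proteinase K when staining cercarial nerves for synapsin or tubulin

In formaldehyde-fixed *Schistosoma mansoni* cercariae, Proteinase K treatment impairs anti-synapsin staining. A five-minute treatment at 2 µg/mL also often abolishes anti-tubulin labeling of nerves while protonephridia remain labeled. Routine digestion can therefore leave a specimen looking well stained although its nerves are invisible. Epitope digestion is the likely explanation, but this is not established, and the accompanying SDS or post-fixation could instead be responsible.

For synapsin, use this protocol, which works whichever explanation is right.

1. Fix for 2 hours in 4% formaldehyde (final concentration) in artificial pond water, rather than the usual 20–25 minutes.
2. Permeabilize for 20 minutes in PBS with 1% SDS, omitting Proteinase K and post-fixation.
3. Rinse, block and stain with the monoclonal antibody against *Drosophila* synapsin.
4. Detect with tyramide amplification, which gives better signal-to-noise than Alexa Fluor secondaries. Apply peroxidase-conjugated secondary antibody (1:100) for 2 hours at room temperature, wash for 2 hours, and develop with fluorescein tyramide (1:50).

Expect labeling of the cephalic neuropil, nerve cords and commissures. This fixation and permeabilization recipe is workable, but not shown to be better than alternatives, and the separate contributions of longer fixation and SDS are unknown. It also works in miracidia. Its use with other stages or other synapsin antibodies is not established.

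For neural tubulin, keep the usual fixation and skip digestion, including its SDS and post-fixation.

If you want to keep digestion, split one fixed batch between your full treatment and a mock lacking only the enzyme. Prepare reference animals by steps 1–2, then stain all for synapsin and image identically. If only digested animals are weak, the enzyme is responsible, so omit it. If the mock is also weak, adopt the whole reference protocol. If all stain equally well, keep digestion for that antibody and detection method only. If all are weak, check the antibody and detection.

Proteinase K remains the right choice for some targets. It gives robust, specific anti-β-tubulin labeling of cercarial flame cells and ciliated tubules. For these, fix for 20–25 minutes, digest for 5 minutes with 2 µg/mL Proteinase K in PBS containing 0.5% SDS and 0.3% Triton X-100, and post-fix for 10 minutes in 4% formaldehyde. In adults, 2 µg/mL for 10 minutes works for staining protonephridia and reproductive organs with anti-acetylated α-tubulin and lectins, and the lectin sWGA still labels the neuropil. Omit digestion when staining adults with phalloidin.

If you want flame cells to stand out, digest briefly. If you need synapsin or tubulin in cercarial nerves, alone or in a co-stain, skip the whole Proteinase K treatment.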